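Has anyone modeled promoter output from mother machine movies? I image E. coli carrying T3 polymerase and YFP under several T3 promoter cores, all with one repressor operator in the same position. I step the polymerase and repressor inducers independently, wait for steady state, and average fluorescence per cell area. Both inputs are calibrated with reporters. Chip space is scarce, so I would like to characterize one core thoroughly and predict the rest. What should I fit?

Fit a model whose floor moves with the core. T3 belongs to the T7 family, so expect a leak at saturating repressor that scales with drive, whatever instrument reads it. Subtracting one dark level from all channels would exaggerate repression of your strong cores.

Define drive as x = T/K_A, polymerase level over the core's activation constant. With repressor level R, fit:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Image every construct without polymerase to detect host transcription. On your reference core, an unrepressed polymerase series determines background β, maximum α, K_A and m, which should be left free. One repressor series at strong drive determines K_R, n and δ = (floor − β)/x. Continue until YFP is flat although repressor keeps increasing. Each remaining core needs only an unrepressed, subsaturating measurement for K_A.

Reserve channels for a very different core and a second polymerase level under full repression. Their floors minus β should lie on the same line, δx. Avoid borrowing T7 parameter values, and refit if you move the operator.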